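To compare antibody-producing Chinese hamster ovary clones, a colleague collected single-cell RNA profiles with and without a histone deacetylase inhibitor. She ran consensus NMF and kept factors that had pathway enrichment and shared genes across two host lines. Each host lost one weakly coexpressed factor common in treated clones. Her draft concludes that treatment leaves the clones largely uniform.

Those filters could have removed the evidence against uniformity. A factor can collect cells that each express different genes, and it can recur without the same gene list. Restore both factors, permute genes independently across cells, and refactorize. A variability axis should show less similarity among its high-usage cells, and a stronger association with clone dispersion, than the permuted factors. Check this at matched depth within treated clones, and seek corroboration from chromatin accessibility entropy. This reading is not established in hamster cells, so leave the factors unresolved if the checks disagree.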